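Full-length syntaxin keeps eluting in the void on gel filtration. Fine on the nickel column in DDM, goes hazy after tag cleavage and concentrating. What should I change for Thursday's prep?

I'd keep it more dilute and concentrate as little as possible before gel filtration, since haze at that stage most likely means concentration-driven aggregation. Pool only the best nickel fractions, stay around 1 mg/ml or below, and make several injections if necessary. If you must concentrate, use short spins and mix between them.

The next suspect is losing detergent or salt during cleavage. Keep 0.03 to 0.05% DDM in every buffer, including the protease dilution and running buffer, with 300 mM NaCl, 10% glycerol and 1 mM TCEP. Remove imidazole promptly and cleave at 4 °C.

The cleaved protein may also be less soluble, or the protease itself may be precipitating. On Thursday, hold back small uncleaved and cleaved samples, concentrate half of each, then spin all four hard and run supernatants and pellets on a gel. That shows which step does the damage and what is coming down. If cleavage is responsible, leave the tag on if your experiment allows, or cleave after reconstitution.

Spin the main sample at 100,000 g for 20 minutes before loading, and use Superdex 200 or Superose 6, because syntaxin in a DDM micelle can run near the void of Superdex 75 even when healthy. If it still aggregates, exchange on the nickel column into 1% octyl glucoside or CHAPS, both commonly used for syntaxin.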